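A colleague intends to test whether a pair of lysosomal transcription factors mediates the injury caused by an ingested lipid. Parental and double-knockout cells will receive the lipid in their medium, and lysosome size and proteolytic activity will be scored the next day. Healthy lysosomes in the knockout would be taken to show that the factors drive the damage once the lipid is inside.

Most people would start with one concentration for both lines. Yet fibroblasts lacking TFEB and TFE3 can escape injury from an oxidized cholesteryl ester while showing no rise in cholesterol, presumably because little reaches their interior. Reports on uptake conflict between laboratories, so this pair needs its own check.

Measure the lipid at harvest, normalize to protein and subtract the vehicle value. If the knockout contains less, vary dose and duration to seek overlapping contents, and compare lysosomes there. Approve the plan with that addition, making any claim about events after uptake conditional on overlap.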